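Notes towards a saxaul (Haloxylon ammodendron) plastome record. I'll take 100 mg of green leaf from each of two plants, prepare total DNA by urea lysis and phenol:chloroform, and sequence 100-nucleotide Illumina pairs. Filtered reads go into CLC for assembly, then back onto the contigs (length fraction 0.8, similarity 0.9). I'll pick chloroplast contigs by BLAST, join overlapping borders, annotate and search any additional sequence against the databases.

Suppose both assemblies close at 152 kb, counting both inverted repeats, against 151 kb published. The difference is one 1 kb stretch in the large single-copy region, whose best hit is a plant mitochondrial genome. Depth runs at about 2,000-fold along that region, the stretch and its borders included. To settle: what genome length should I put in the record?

My total DNA will contain plastid, mitochondrial and nuclear genomes, and neither urea lysis nor phenol:chloroform separates them. All three become reads, so I need to ask which one supplied the extra kilobase. Green tissue usually holds far more plastid genomes than mitochondrial ones, with single-copy nuclear sequence rarer still.

The first place I could go wrong is in picking and joining contigs. Plant mitochondrial genomes carry pieces of plastid DNA, so BLAST could select a mitochondrial contig whose plastid-like ends let me splice it in. Using two plants wouldn't protect me, since both could give the same misjoin. But the stretch would then draw only mitochondrial reads, at roughly tens to a few hundredfold, and depth would drop sharply inside it. To reach 2,000-fold, its source would have to match the plastome in copy number, which is an unlikely coincidence. A nuclear source would need a high-copy repeat to do the same.

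Next, could permissive remapping hide a false join? A length fraction of 0.8 allows about 20 bases of a read to go unaligned, and 0.9 similarity admits related sequences. That could blur a border, but it couldn't fill a kilobase with plastid reads that don't belong there. If most plastomes lacked the stretch, reads crossing the empty site would be clipped or left unmapped, and I'd expect a dip at the joins. Instead, depth holds across both borders.

Finally, the database hit tells me what the sequence resembles, without locating it in my plants. It could be mitochondrial DNA transferred into the plastome, or plastid sequence that also ended up in another plant's mitochondria.

I'll record 152 kb, using the exact assembled base count with both inverted repeats and the stretch included. I'll annotate it as a roughly 1 kb large single-copy insertion relative to the published record, with similarity to mitochondrial DNA.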